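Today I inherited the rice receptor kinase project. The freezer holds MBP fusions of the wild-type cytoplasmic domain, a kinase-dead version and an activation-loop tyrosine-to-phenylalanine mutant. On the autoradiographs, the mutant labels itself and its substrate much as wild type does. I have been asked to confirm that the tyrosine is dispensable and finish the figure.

More replicates would only tell me about this fusion. MBP might be propping up a fragile mutant, since the same substitution can be active with MBP and almost dead with GST while wild type tolerates either. How often that happens is unknown, so I need to check ours.

I'll make all three proteins with each tag, plus cleaved, tag-free portions, and measure linear rates at matched molarity. Within each format, I'll subtract the kinase-dead rate from both others and divide mutant by wild type. I'll write "tolerated in vitro" only if activity survives throughout.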